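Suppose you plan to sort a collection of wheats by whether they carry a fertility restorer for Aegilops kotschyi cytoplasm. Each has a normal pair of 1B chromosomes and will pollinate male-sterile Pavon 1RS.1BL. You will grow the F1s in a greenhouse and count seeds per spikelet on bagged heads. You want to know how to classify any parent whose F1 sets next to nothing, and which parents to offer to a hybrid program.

**1. Does an almost seedless F1 show that the parent has no restorer?**

No. With this cytoplasm and tester, some bread wheats and spelts give nearly sterile F1s, yet their first-backcross (BC1) descendants carrying the parent's 1B set about 2 seeds per spikelet. That is roughly two thirds of full set, and normal for one copy of the restorer Rf(multi). Both generations have a single intact 1B, so the fertile plants have gained no extra dose. Classifying on the F1 alone would discard these working restorers.

**2. What should you do before classifying that parent?**

Use the F1 as female and pollinate it with the maintainer, Pavon 1RS.1BL in normal cytoplasm. With markers or chromosome banding, select offspring that have one intact 1B and one 1RS.1BL. Grow them with a known single-copy restorer, the sterile tester and a normal-cytoplasm control. Bag heads before flowering and count seeds per spikelet at maturity.

If the selected plants match the single-copy control, the chromosome restores in that background, though this does not prove that its allele is of full strength. If they stay sterile, try further backcrosses and a second tester. Showing that the same F1 is fertile in normal cytoplasm is no substitute, since that cytoplasm needs no restorer.

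**3. If fertility returns, can the parent go straight into a hybrid with another sterile line?**

No. Such chromosomes give anything from normal single-copy set to complete sterility in F1s with a different female. Cross both the candidate and a known restorer to the intended line, and score the two F1s beside the candidate's selected BC1 plants in one season. If only the known restorer's F1 and the BC1 plants reach the single-copy level, record the restoration as dependent on background. Offer the parent for that hybrid only if its own F1 with that female is adequately fertile.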